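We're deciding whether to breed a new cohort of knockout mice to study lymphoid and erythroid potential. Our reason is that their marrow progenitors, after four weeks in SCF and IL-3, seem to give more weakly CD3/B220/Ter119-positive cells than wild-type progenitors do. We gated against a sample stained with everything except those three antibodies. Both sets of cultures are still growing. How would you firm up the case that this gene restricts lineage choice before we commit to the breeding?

Hold the breeding until you have restained. Four weeks in IL-3 favors mast cells, and their nonspecific antibody binding produces just this sort of weak signal. Your control cannot detect binding by antibodies it lacks. A knockout that merely makes more mast cells could therefore appear to gain lymphoid or erythroid potential.

For each genotype, add FcεRIα and run a further tube in which those three antibodies are replaced by controls of identical isotype, fluorochrome and concentration, keeping everything else. Set the positive threshold above its dim population. Pretreat stains and controls with heparin plus Fc block, using the least heparin that brings isotype background near your original control while preserving fresh marrow staining. Since the evidence for this is qualitative, include an untreated isotype tube and see whether dim FcεRIα-positive events recede with heparin.

Then compare genotypes for mast cell frequency and, separately, for lineage staining among FcεRIα-negative cells. If the difference disappears, these data do not justify the cohort. If it persists, confirm it with each marker individually.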